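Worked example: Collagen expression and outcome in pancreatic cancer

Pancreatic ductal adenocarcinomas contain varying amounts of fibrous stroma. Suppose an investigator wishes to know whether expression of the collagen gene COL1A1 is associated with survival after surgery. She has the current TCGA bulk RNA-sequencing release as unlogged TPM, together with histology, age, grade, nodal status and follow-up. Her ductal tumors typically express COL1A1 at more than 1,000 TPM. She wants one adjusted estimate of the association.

Fit a Cox regression with expression as a continuous predictor and with covariates chosen beforehand. This preserves information that a median split would lose and avoids the false positives produced by searching for a favorable cutoff. The model is

h(t) = h₀(t) × exp(βz + covariate terms),

where h₀(t) is the baseline hazard and z is standardized log expression.

One quantification is a reasonable basis for this model. The choice of pipeline becomes a particular concern for transcripts near or below 1 TPM, where decisions about a handful of reads may matter as much as differences between tumors. Those transcripts call for two separately processed sources, a measure of their agreement and matching models. No exact boundary has been established, but COL1A1 lies about three orders of magnitude above that range. The investigator can proceed with her existing release.

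To prepare the data, she selects primary tumors with ductal histology and keeps one per patient. She links each to its clinical record, confirms the date from which follow-up is counted, and treats patients alive at last contact as censored. Any exclusions for incomplete records are counted.

Because her values are unlogged, she calculates x = log2(TPM + 1), followed by z = (x − mean)/SD within the final patient set. She then estimates β with adjustment for age, grade and nodal status.

Next she examines scaled Schoenfeld residuals for effects that change over time. A categorical covariate with nonproportional hazards can be handled by stratification. Comparing the linear expression term with a spline shows whether a single slope is an adequate summary.

Finally, she reports exp(β), the hazard ratio per standard deviation, with the 95% interval exp(β ± 1.96 × SE). Patient and event counts, covariates, pipeline and release accompany it. The estimate describes prognosis in this cohort and does not show that reducing collagen would alter survival.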